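Dear student,

A biochemist would naturally assume that a mutation which stops two proteins pairing makes their contact motif inert. Yet fuse that mutant motif to the protein as a tail, and it can still block the pairing surface completely, probably because it is held so close that feeble binding suffices.

A psychologist might similarly trust the instruction "stop aiming" to remove strategy from a reaching task. Some probably lingers, and when the strategy is large, that fraction can pass for improved unconscious learning. Both researchers have weakened something and then reasoned as though it were gone. That brings me to your proposal.

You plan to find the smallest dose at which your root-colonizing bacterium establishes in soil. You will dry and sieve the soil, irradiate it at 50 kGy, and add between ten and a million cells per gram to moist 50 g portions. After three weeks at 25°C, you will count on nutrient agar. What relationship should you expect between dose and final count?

Your counterpart to the mutation and the instruction is irradiation. Your remainder would be surviving soil bacteria, magnified by three weeks of division. All doses might converge on one plateau because your strain establishes easily, but survivors could produce that same flat line while your low doses failed. You would then recommend far too little inoculum. Simple subtraction would be unsafe, too, since survivors and inoculant may compete.

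Please don't take 50 kGy as proof of sterility. *Deinococcus* can outlast even repeated irradiation in dried soil, although we don't know how often. Incubate and plate some rewetted soil first. If it yields colonies, autoclave all portions in their bottles, starting with 20 minutes at 123°C, and retest. Include replicate zero-dose bottles for the full three weeks, and confirm colonies by strain-specific PCR, especially at the lowest dose you intend to call successful.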